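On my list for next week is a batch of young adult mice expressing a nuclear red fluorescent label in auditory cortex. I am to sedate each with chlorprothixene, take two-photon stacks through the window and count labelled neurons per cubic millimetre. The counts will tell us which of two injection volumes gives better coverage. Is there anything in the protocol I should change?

Chlorprothixene would give me pause if I were measuring sound-evoked dilation, which it can severely reduce while wide-field calcium appears normal. Labs get different results on that, so I would then check my own arterioles awake and under each candidate drug. But I'm counting red nuclei. The label is already expressed, and a cell counts whether or not it fires or a nearby vessel widens. Sedation simply helps me get steady stacks. I'll keep the protocol, use matching depths and imaging settings for both groups, and count as usual.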